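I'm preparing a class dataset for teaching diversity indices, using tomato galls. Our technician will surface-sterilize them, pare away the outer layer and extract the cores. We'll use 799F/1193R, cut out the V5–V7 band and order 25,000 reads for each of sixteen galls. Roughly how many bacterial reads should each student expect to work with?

Clinging soil is the familiar worry, but paring the sterilized galls removes it. What remains, though, is nearly all host, with your subjects thinly scattered through it. With such lopsided starting proportions, a filter can reject most of the unwanted material and still deliver little else.

Your filters are the primers and the gel, and what slips past is organelle rRNA sequence. In tomato galls it can exceed 90% of reads, leaving each student under 2,500 bacterial reads, possibly only a few hundred, and misleadingly low richness. Not every lab sees this, and poplar and olive can come out almost wholly bacterial.

Get your own figure by sequencing a few galls before term. If they are mainly tomato, see which organelles are responsible and put matching blocking oligos, each ending in a 3′ C3 spacer, into the first PCR. Covering both the chloroplast and mitochondrial rRNA genes can improve the bacterial share some twentyfold. Measure it again before ordering: at 20% bacterial, giving each student 10,000 usable reads takes 50,000 per gall.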